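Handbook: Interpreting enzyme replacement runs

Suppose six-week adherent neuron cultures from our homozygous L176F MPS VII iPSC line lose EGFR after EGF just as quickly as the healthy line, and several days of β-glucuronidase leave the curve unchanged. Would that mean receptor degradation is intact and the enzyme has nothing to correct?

Such curves arise because these neurons lose EGFR normally regardless of treatment. Their ligand-induced loss of the coxsackievirus and adenovirus receptor (CAR) nevertheless fails, and enzyme restores it.

1. Blot CAR beside EGFR in healthy, patient and treated neurons, since progenitors hide the defect.
2. Stimulate with canine adenovirus type 2 fiber knob and EGF respectively, keeping ligand-free wells to reveal drift.
3. Confirm that healthy CAR falls clearly, normally by over half, so persistence is interpretable.
4. Judge the enzyme by restored CAR loss, and limit conclusions to these two receptors.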